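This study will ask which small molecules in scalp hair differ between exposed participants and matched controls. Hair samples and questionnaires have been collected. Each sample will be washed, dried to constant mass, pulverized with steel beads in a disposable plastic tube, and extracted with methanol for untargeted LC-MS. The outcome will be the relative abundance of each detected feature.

Such profiles can include contaminants that solvent extracts from bead-scratched plastic, even in high-quality tubes. These can suppress real signals, which blank filtering cannot recover. We will therefore transfer the dry powder, without beads or scraping, to a clean, tared tube and weigh it before adding methanol. Abundance will equal intensity divided by transferred mass, correcting for lost powder. Features below three times their intensity in milled, mock-transferred blanks will be excluded. Because the benefit's size is not established, we will also compare these blanks with blanks extracted in milled tubes.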